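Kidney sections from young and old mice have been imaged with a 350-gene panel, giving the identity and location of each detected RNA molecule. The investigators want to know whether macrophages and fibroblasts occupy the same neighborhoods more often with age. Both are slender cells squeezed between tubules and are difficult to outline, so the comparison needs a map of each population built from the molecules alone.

Model a gene's count in a square as summed cell-type contributions plus Poisson noise. With expected count n, relative noise is 1/√n, and n grows with width squared. Cell-sized squares can therefore bury covariation, plausibly explaining why independent component analysis returns single genes. Widening from 10 to 40 µm gives sixteenfold counts, while contributions remain additive and can be unmixed.

The model fixes no threshold, so sweep 10 to 90 µm, counting genes per component whose standardized loadings satisfy |z| ≥ 3. Stay safely above widths where one-gene components multiply, then compare overlap between multigene macrophage and fibroblast maps.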